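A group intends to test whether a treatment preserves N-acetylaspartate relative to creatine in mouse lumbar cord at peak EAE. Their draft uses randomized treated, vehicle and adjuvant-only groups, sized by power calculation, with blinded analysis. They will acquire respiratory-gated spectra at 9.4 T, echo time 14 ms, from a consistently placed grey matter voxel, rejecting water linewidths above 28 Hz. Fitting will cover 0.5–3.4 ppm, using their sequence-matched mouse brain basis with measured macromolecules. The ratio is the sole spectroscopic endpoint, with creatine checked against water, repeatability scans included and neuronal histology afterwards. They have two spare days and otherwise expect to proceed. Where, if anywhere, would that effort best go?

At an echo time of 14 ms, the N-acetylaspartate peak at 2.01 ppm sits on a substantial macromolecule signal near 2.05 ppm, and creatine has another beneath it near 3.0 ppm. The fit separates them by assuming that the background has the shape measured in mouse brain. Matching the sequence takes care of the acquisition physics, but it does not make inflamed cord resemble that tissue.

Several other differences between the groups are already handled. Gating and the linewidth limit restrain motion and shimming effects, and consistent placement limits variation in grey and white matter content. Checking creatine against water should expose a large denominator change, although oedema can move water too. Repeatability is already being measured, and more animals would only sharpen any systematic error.

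Is the brain basis likely to introduce such an error? The macromolecule signals are broader than the two strong singlets being measured, which helps the fit to separate them, and a measured background is a reasonable starting description. Nothing in the draft points to a mismatch large enough to justify a separate cohort of diseased animals.

The metabolites themselves have the same spectral shapes in cord and brain, and their amplitudes are free to vary. A more serious problem would be an abundant cord compound that the basis omits. Glycine is the obvious candidate in spinal grey matter, but its singlet lies near 3.56 ppm, where it overlaps myo-inositol. The fit stops at 3.4 ppm, and the endpoint depends on peaks at 2.01 and 3.03 ppm, so that overlap is neither fitted nor interpreted. Histology will separately show whether a preserved ratio goes with preserved neurons.

No part of this plan needs the two spare days. The group should proceed as drafted and keep them in reserve for scheduling around peak disease.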